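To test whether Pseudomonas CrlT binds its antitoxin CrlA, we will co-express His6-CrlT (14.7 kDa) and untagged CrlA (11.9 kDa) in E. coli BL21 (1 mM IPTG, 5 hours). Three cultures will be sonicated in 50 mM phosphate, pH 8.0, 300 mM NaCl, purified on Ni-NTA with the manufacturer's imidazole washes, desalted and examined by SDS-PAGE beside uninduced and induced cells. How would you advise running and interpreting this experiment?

Your gel will report protein of a given size that survived the nickel column, so consider what you would see without binding. His6-CrlT would elute, while soluble CrlA would leave in the flow-through and washes. That gives the experiment a useful contrast.

Could CrlA stick to the resin by itself? Untagged proteins can, particularly through clustered histidines, but 300 mM NaCl and imidazole washes suppress most weak adsorption. To mimic a complex, CrlA would have to survive those washes and elute in amounts approaching the tagged protein. A faint band could arise that way, but a strong one is unlikely. Check its sequence for histidine clusters, and run an untagged CrlA preparation through the same purification to measure this background directly.

The other question is band identity. A clipped form of His6-CrlT could run near 12 kDa, and your proteins differ by only 2.8 kDa. A Tris-Tricine or 15 to 18% gel should separate them, and mass spectrometry of the lower band will distinguish CrlA from a fragment. Sonication alone is helpful here, because added lysozyme would run almost on top of CrlT.

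I would go ahead as designed, loading the soluble lysate, flow-through, last wash and eluate beside your uninduced and induced cells. Keep some eluate from before desalting, and use a desalting cutoff well below 12 kDa. Two substantial bands near 14.7 and 11.9 kDa, with the lower identified as CrlA and depleted from the last wash and control eluate, are good evidence that the proteins form a complex. That is the likeliest outcome for a cognate pair. Band intensities won't establish affinity or exact stoichiometry. If CrlT elutes alone, confirm that CrlA was expressed and soluble before concluding that there is no stable binding.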